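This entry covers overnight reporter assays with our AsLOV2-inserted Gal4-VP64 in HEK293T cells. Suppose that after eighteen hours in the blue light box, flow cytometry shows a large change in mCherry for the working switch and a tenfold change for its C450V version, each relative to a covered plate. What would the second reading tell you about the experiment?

The customary reading is that C450V cannot switch, so the box must be heating or stressing the cells. However, C450V itself can respond to overnight light in this switch, by roughly twentyfold, as can I532E/A536E. Q513L does not. Other labs' experience is mixed, so check your construct as follows.

1. Prepare Q513L, C450V, the parent and Gal4-VP64 lacking AsLOV2. The last reveals effects unrelated to the domain.
2. Run all four covered and lit, for the full eighteen hours at your usual intensity, because a shorter test could miss the response.
3. Avoid reporter saturation and subtract autofluorescence, since both distort ratios.
4. Examine the construct lacking AsLOV2. If it changes, light affects the assay independently. If it is steady while C450V changes, C450V is an unsuitable control, whatever the mechanism.
5. Compare absolute outputs, and confirm expression if the switch is off in darkness, because inactive proteins also look flat.
6. Adopt a mutant only if it matches the covered parent on both plates. Otherwise, treat neither as locked.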